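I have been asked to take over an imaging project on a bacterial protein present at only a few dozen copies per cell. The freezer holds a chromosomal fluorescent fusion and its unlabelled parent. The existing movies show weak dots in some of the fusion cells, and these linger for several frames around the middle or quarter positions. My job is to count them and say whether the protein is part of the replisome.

I should build a strain expressing just the fluorophore from this gene's promoter and translation signals, and make that my baseline. The parent has no fluorophore, so it cannot reveal whether unbound molecules pass my scoring rule. They can, in something like three cells out of ten. Published experience is mixed and my optics may do better, which is why I need my own number.

The locations offer little reassurance. The chance of landing in a fork window is window length divided by nucleoid length, and generous windows cover most of the nucleoid.

Once I have compared brightness and growth, I will count lasting dots in both strains on separate days. I want an excess well beyond the day-to-day scatter. I also want it to disappear in cells that have stopped replicating, since otherwise it could be nonspecific DNA binding or slow diffusion.

Tagged replisome components with known stoichiometry will tell me how few molecules I can see. If my fusion only matches the baseline, I will state that limit and leave open fewer copies, brief visits and binding at occasional forks.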